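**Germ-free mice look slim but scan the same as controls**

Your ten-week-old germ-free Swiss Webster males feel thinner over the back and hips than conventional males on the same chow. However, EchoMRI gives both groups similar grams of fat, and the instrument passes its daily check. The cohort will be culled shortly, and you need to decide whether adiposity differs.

**Likely cause:** Contents of the oversized germ-free caecum can be misread as fat, making up a small fraction to almost half of the result. Body weight corrections cannot remove this signal, and repeating scans after caecum removal can raise control readings.

**Action:** Base your conclusion on dissection. Ask one worker to weigh each mouse and remove and weigh its caecum. A second, blinded worker then weighs interscapular brown, inguinal and visceral fat, cut along consistent boundaries. Compare each depot in grams between groups, with live lean mass as a covariate.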